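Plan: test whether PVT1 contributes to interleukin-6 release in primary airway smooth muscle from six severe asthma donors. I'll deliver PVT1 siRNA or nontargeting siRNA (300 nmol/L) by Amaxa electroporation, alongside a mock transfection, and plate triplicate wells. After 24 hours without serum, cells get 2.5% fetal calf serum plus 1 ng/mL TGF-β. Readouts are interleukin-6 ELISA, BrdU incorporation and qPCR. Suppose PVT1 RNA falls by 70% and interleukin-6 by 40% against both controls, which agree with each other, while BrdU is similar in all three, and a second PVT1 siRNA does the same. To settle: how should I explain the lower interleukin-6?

Electroporation can injure primary cells and alter cytokine release, but all three groups receive the same pulse. To explain the drop, injury would have to be greater specifically with PVT1 siRNA. Similar BrdU incorporation argues against a loss of cells or growth large enough to remove 40% of the interleukin-6. Agreement between mock and nontargeting controls shows that the siRNA load itself has little effect, and a second sequence giving the same result makes an off-target effect unlikely. The lower interleukin-6 is therefore best explained by PVT1 knockdown. PVT1 contributes to interleukin-6 release in these severe asthma cells under serum and TGF-β stimulation, without a detectable change in proliferation.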